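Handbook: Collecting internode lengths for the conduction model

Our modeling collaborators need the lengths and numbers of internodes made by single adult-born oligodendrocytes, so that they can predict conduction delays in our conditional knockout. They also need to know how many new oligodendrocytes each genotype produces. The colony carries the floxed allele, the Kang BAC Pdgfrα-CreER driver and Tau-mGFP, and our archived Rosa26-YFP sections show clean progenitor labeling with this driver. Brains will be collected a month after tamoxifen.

1. Import Rivers Pdgfrα-CreERT2 for tracing. With Tau-mGFP, Kang can label tissue so widely, even after one tamoxifen dose, that internodes cannot be assigned to cells.
2. Pilot at days 7 and 30 with vehicle and Cre-negative controls, because evidence for this problem is limited. Require resolvable cells.
3. Stain for PDGFRα, because some progenitors also express GFP. Measure internodes once labeled progenitor fractions match between genotypes.
4. Confirm oligodendrocyte production with EdU and CC1 in Kang mice lacking Tau-mGFP, because Rivers recombines only about half of progenitors and can dilute effects.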